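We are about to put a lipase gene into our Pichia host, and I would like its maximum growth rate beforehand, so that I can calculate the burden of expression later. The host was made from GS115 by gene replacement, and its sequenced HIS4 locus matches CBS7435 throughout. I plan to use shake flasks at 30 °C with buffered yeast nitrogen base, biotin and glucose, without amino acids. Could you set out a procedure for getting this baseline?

A growth curve in minimal medium gives the maximum rate on a carbon source only if the cells can make their own building blocks fast enough. Some His+ descendants of GS115 cannot. X-33, although sold as wild type, has a defective His4 (C557G) and needs histidine in both preculture and culture to reach its maximum rate.

Your host's HIS4 has been sequenced and matches the wild type, so that defect is absent. You can use the unsupplemented medium as planned.

1. Prepare 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 5 g/L glucose, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0.

2. Pick at least three colonies and grow each in this medium at 30 °C, timing them to be in exponential growth at transfer.

3. Inoculate prewarmed baffled flasks to an OD600 near 0.05. Fill them to no more than a fifth of their volume and shake vigorously, so that oxygen does not limit growth.

4. Sample every hour through at least three doublings. Subtract the medium blank, and dilute any sample that exceeds the instrument's linear range.

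5. Plot ln(OD) against time for each flask. Leave out the lag and the final slowdown, and fit a line to the rest. Its slope is µ, and the doubling time is ln(2)/µ.

6. Record the mean and spread along with the genotype, medium and temperature.

7. When the lipase strain is ready, grow it beside the host under identical conditions in which the gene is expressed. The burden is 1 − µ(producer)/µ(host).

Label the baseline as your host's rate, since the GS115 background still has over 70 other mutations. A wild-type reference would call for Y-11430 (CBS7435), but for measuring expression burden, your own host is exactly the right control.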